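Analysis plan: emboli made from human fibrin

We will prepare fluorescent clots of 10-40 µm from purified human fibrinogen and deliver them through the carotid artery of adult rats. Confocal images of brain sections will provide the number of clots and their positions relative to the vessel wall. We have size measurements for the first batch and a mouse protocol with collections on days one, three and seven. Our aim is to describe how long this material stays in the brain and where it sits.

Collection times. We will replace the mouse schedule with a pilot sampled immediately after injection and at 1, 3, 6 and 24 hours. Although clots last for days in mice, small fibrin clots in rats can be undetectable in both vessels and parenchyma by one day, so all three original collections could be empty. The evidence is thin, these pilot times are untested, and our material may behave differently. The first group will establish that clots arrive and that their label survives processing.

Delivery. Each injection will include a known number of polystyrene beads in a second color. The dose will be low because beads themselves block vessels and cause barrier leakage. Injections sometimes fail, so animals with few or no beads will be excluded.

Persistence. We will count both particles in the same sections and calculate:

Fraction remaining = (clots per bead at time t) / (clots per bead immediately after injection).

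Fragmentation can inflate this estimate. The main experiment will use times at which the pilot leaves enough clots to score.

Position. Intravenous lectin will mark perfused vessels, and laminin staining will mark the basement membrane. Each particle will be classed as within the lumen, outside the lumen but within laminin, or beyond laminin. Where no clots are found, we will report the amount of tissue searched and leave the proportions undefined. Any follow-up of extravasation over days will use beads, and its proportions will apply to beads only.

Interpretation. Beads without fibrin, together with a positive earliest group, will be taken as support for clearance. This will not tell us whether clots dissolved in the lumen or crossed the wall and then degraded, which would require early or live imaging, or impaired fibrinolysis. We will not extend our conclusions to larger or lysis-resistant thrombi, or to cholesterol or calcified emboli.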